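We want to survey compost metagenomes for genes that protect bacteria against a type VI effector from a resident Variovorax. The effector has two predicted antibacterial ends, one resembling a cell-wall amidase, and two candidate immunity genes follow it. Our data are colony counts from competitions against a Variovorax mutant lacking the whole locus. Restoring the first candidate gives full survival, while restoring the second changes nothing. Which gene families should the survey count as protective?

The list depends on what these counts can reveal. As a simple approximation, write the loss in log prey count as

L = B + k₁s₁(1 − p₁) + k₂s₂(1 − p₂).

Here B is killing by other effectors, k is a domain's delivered activity, s is the prey's susceptibility without immunity, and p is protection, from zero to one.

Kin retain their other immunity genes, so B is zero. Deleting the locus sets both p values to zero, but it does not make s positive. If Variovorax intrinsically resists domain 2, then p₂ drops out, and a real immunity gene looks useless. Secretion checks and catalytic mutants address only k. Few such cases are known, but these counts cannot exclude one. The remedy follows term by term.

To make s positive, find a second prey species. Express each domain in laboratory Escherichia coli, directing the amidase to the periplasm and using the secretion domain alone as a control. Toxicity indicates susceptibility, leaving delivery to be tested.

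Foreign prey bring back B, which would mask both domains. Identify the other effectors by comparing wild-type and secretion-deficient secretomes. Delete them and the studied effector, keeping immunity and structural genes, or inactivate them catalytically if secretion suffers. Require continued Hcp secretion and no killing beyond that of a secretion-deficient mutant.

To separate k₁ from k₂, give this attacker empty vector, full effector, or either single-end truncation with the secretion domain intact. Verify secretion and restored killing by the full protein, alongside a secretion-deficient control.

To vary p, give both prey species neither, either or both candidates. Start competitions at four attackers per prey for four hours on agar, adjusting until full effector and empty vector separate. Within each species, calculate

L = log₁₀(survivors with empty-vector attacker) − log₁₀(survivors with test attacker).

A gene that alone brings a truncation's L to about zero, while the other does not, is its partner and belongs in the survey. If a truncation kills neither species, try other prey or conditions and list the unassigned family as unresolved.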